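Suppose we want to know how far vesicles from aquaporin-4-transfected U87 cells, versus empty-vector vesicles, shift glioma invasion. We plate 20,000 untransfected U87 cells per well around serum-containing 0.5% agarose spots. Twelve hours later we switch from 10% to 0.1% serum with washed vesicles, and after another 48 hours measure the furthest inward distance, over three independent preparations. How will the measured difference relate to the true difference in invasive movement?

The readout is the position of the leading cell beneath the agarose, which depends on speed, persistence and how many cells attempt to enter. The useful question is whether the two vesicle types could give different distances without changing movement at all.

Proliferation is the obvious route. If aquaporin-4 vesicles increased cell number, there would be more crowding at the edge and more chances of an unusually distant leader. However, both groups start with the same cells, and vesicles arrive only when serum falls to 0.1%, which substantially slows division. A maximum also grows only weakly with the number sampled. As a rough illustration, with a bell-shaped spread of distances and a hundred entering cells, 30% more cells would advance the leader by about a tenth of a standard deviation, or a few percent of its travel. Mimicking a substantial invasion effect would take a severalfold difference in number or marked crowding, both unlikely over 48 hours in low serum. With no effect on movement, the two groups should therefore look nearly alike.

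A second concern is that the attractant fades. Serum proteins diffuse out of a small agarose spot over hours, so the gradient created by the medium change will not hold steady for two days. This could reduce absolute travel, but both groups experience the same decay, and U87 cells remain motile in low serum. Any entry during the first 12 hours is likewise shared, adding a common offset that cancels in the difference, although it would dilute a fold change.

The measured difference should therefore track the true difference in invasive movement in direction and approximate size, with little contribution from proliferation. It is best reported as the difference in leading-cell distance under agarose between aquaporin-4 and empty-vector vesicles, and the design can stand as planned.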